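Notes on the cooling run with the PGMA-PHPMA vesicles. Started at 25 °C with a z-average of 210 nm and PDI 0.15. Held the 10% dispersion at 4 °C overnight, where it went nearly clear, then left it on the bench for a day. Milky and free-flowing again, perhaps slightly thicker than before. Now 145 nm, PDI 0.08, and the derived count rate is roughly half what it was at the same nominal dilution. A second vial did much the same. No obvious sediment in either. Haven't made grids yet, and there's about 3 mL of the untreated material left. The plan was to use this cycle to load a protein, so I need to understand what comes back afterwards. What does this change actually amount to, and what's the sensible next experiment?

Most likely the vesicles fell apart as the PHPMA hydrated in the cold, then reassembled as smaller ones. The halved count rate fits lighter particles without polymer loss. DLS can't establish that they're hollow, though, and the slight thickening could mean some worms remain. The lower PDI needn't mean they're more uniform, since it responds to a few aggregates and underweights small particles.

Next I'll make grids of cycled and untreated material, diluted to about 0.1% at room temperature, to compare size ranges and look for leftover spheres or worms. If either remain, I'll try longer at 25 to 37 °C. Ambiguous interiors, or a claim of narrower sizes, would call for SAXS or cryo-TEM.

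If they're vesicles, I'll cycle 0.5 mL of untreated stock, adding protein cold and keeping the polymer near 10%, since dilution can hinder reassembly. I'll then separate free protein by size exclusion and assay both fractions. Adding protein to already cycled material will control for surface binding.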